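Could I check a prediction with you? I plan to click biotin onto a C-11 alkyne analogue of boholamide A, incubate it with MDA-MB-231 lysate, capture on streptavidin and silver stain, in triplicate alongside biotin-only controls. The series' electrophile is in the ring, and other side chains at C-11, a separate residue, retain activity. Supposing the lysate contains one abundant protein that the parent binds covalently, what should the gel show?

Let's draw the probe as three pieces: the ring carrying the electrophile, the side chain at C-11, and biotin at the end of it. We need the ring to react with the protein and the biotin to stay attached until capture.

First we might worry that a triazole, linker and biotin get in the way of binding. To lose the band, they would have to slow labelling enough that very little adduct forms. But we are modifying a separate residue at a position that already tolerates other side chains. Biotin is bulkier, so we may lose some potency, but a flexible spacer should keep it accessible. In lysate we don't need membrane permeability, and covalent adduct accumulates with time, so an abundant target gives us a good margin.

Next, could we lose the electrophile before it meets its target? Copper-catalysed click chemistry is generally mild towards Michael acceptors, and we can confirm the purified conjugate by mass spectrometry and NMR. Cellular glutathione is diluted on lysis, so substantial quenching is unlikely unless we add millimolar DTT or mercaptoethanol, which we simply leave out until elution.

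Finally, would background hide the band? Streptavidin also collects naturally biotinylated carboxylases, at roughly 75 to 80, 130 and over 250 kDa. Our biotin-only lanes will show these too, and they would obscure the result only if a strong one ran with our target. Silver detects a few nanograms, which even modest recovery of an abundant protein should exceed.

So we should see one prominent band, at about the target's molecular weight, in all three probe lanes and absent or much weaker with biotin alone. The probe adds only about a kilodalton, so we expect little shift. Shared background bands, streptavidin near the bottom and perhaps a few faint off-targets will accompany it. Loss of that band after pretreatment with excess parent would then tie it to boholamide A's own binding site.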